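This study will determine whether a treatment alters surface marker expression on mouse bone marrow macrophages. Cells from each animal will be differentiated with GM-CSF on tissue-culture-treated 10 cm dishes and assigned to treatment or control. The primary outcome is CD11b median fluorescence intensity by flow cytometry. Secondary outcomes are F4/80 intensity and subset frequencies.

The customary harvest, Accutase at 37°C until the cells let go, can reduce CD11b staining while still leaving about half the cells attached. Because the arms may lose unequal amounts, a shared protocol does not protect the comparison.

We will therefore fix digestion at ten minutes at room temperature, with no warming or extension. Each dish will receive a calcium- and magnesium-free PBS rinse and 4 mL of Accutase. Released cells will go into cold medium with 10% serum, and those remaining will be gently scraped into cold PBS and pooled with them. Samples will be spun at 300 × g for ten minutes, washed, and stained with a viability dye included.

Support for this timing is limited, so parallel dishes from both arms will be scraped after 15 minutes in EDTA on ice. For every marker, we will calculate Accutase intensity divided by EDTA intensity in matched live gates. A shortfall from one exceeding replicate variation will trigger shorter digestion or EDTA harvesting. We will also compare viability and subset frequencies, which either harvest can distort, before estimating within-animal treatment effects.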